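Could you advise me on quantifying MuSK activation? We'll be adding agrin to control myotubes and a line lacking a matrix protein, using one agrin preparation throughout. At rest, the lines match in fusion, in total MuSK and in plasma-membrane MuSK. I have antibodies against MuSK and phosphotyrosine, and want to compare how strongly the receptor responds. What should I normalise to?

Many people would worry first about variable agrin potency, but your single preparation takes care of that.

I paused instead over the fact that a lysate combines responsive and unresponsive molecules, since any such blend depends on its proportions. In yeast, a minority of possibly misfiled transcripts gives a catalogue's average chromatin profile a dip that confirmed members lack.

Agrin reaches only surface receptors, and matrix loss can shrink that pool enough to hide stronger activation within it. To distort a comparison, though, the exposed fraction has to differ between the lines. Yours have the same total and the same amount at the membrane, so internal MuSK dilutes both signals equally.

Use ordinary phospho/total. Immunoprecipitate MuSK from vehicle and agrin dishes, divide phosphotyrosine by precipitated receptor, subtract any vehicle signal, and express the mutant relative to control within each experiment.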